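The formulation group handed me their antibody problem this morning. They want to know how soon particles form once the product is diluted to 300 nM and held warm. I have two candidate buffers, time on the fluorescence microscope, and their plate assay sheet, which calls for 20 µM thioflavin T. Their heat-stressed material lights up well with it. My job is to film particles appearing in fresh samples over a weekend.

Filming means the dye is there during assembly, so copying 20 µM could make the antibody look falsely stable. Just 10 µM can inhibit dilute full-length p53, while 1 µM shows its aggregates without appreciable interference. Antibodies may differ, so I'll start at 1 µM and check. I'll incubate samples with 0, 0.5, 1, 5 and 10 µM, equalize the dye at the end so staining is comparable, and compare counts, areas and intensities. I want the lowest dose that works live and matches growth without dye, regardless of molar excess.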